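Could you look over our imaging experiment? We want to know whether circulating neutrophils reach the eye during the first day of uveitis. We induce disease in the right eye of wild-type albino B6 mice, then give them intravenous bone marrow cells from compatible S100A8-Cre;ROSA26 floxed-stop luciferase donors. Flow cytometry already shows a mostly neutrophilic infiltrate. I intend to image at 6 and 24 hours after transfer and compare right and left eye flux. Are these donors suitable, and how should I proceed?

The usual approach is to pick the most specific driver and compare the eyes directly. Its weakness appears when the imaged mouse carries the reporter in its own tissues. S100A8-Cre animals can have glowing skin, which may hide an inflamed eye, and limited evidence favors LysM-Cre for imaging such mice alive.

Your recipients, however, are wild type. Only transferred cells can make luciferase, so the recipients' eyelids, ears and snout produce no reporter background of their own. Keep your S100A8-Cre donors, whose specificity is useful with mixed marrow, and go ahead.

1. Confirm that a sample of donor cells emits light with luciferin, and check its neutrophil content by flow cytometry.
2. Give every recipient the same number of viable cells. Include recipients with a sham eye injection, plus a few mice given luciferin but no cells to establish the detection floor.
3. At each time point, inject luciferin from one aliquoted batch ten minutes before imaging. Anesthetize the mice and dilate their pupils with phenylephrine.
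4. Image both eyes at matching angles and settings. Cover the body, since donor cells also lodge in organs such as the lungs and spleen. Average three or four exposures, lengthening them if counts are low.
5. Draw equal regions over the eyes and subtract left flux from right flux. Compare that difference between uveitis and sham recipients at each time.
6. Confirm uveitis by optical coherence tomography after the last session.

Run a few animals first, because only a small fraction of transferred cells will reach the eye and the signal may be faint. A right-eye excess above sham values supports recruitment of donor neutrophils. Report it as a relative signal, since it gives no cell count, and image cleaned, excised globes if you need to distinguish the eye from the tissue around it.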